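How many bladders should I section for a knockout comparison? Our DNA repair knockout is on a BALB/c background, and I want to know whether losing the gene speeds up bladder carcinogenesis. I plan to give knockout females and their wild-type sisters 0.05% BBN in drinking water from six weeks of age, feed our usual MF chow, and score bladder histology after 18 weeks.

Female BALB/c mice on this regimen mainly develop invasive cancer of the renal pelvis or ureter, with bladder cancer in under a fifth. However many bladders you cut, you would miss most cancers. That holds for Japan SLC stock on MF chow, but your colony may differ, so pilot your wild-type females on a fixed diet. Section both pelves, both whole ureters and the bladder, including those of mice found dead. If upper tract cancer dominates, compare genotypes at that site, or move the allele onto C57BL/6J and use males for your bladder question.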